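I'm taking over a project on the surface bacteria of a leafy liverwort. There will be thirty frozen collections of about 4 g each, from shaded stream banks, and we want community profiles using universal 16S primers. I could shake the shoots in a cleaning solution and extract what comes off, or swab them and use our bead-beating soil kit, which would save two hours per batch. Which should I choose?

The options differ in how much they scuff the organism underneath, and that organism contains sequences my assay will pick up. Whenever that is so, a method has to be judged by what it leaves behind as well as by what it collects, because breached cells add their own signal.

Liverwort leaves are usually one cell thick and full of chloroplasts. I doubt I could swab them without crushing some. The quick route might then spend much of my sequencing budget on the plant, and scarce bacteria would go unrecorded.

I lean towards shaking. With frozen seaweed it can yield fewer chloroplast reads than swabbing, probably because it does less damage, and bead-free kits tend to yield fewer than soil kits. The advantage isn't clear for every seaweed, though, so I can't assume it for a liverwort.

I'll try both routes in triplicate on spare material. For the wash, shoots will get two hours at 25 °C and 180 rpm in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme product. I'll discard what settles in 15 minutes at 300 × g, recover the bacteria in 10 minutes at 10,000 × g, and extract with GeneJET. If that gives less chloroplast and more bacterial reads, with consistent replicates, all thirty collections get washed.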